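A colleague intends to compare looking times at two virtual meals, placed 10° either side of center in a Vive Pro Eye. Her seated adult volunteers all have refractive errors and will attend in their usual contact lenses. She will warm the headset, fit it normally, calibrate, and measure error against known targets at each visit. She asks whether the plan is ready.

Vision correction matters here when it means glasses. By informal accounts, frames tend to tuck the headset's flaps over its illuminators, sometimes unnoticed by the wearer. That calls for lowering the flaps, checking for fog and recalibrating before anyone is dropped, and even then glasses yield poorer gaze data.

Her volunteers will be in contacts. They have no frames to catch the rubber, and they track about as well as people needing no correction. Her routine error measurement already covers the occasional session that passes but tracks badly. She should run the plan as written.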